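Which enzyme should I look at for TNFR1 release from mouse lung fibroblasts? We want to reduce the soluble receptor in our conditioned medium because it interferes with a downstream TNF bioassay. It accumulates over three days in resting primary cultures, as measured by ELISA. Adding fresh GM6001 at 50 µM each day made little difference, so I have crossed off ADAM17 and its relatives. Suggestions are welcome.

Put ADAM17 back on your list. GM6001 and BB-94 can leave slow, unstimulated shedding mostly intact even when it requires ADAM17, despite high doses renewed daily. Nobody knows why. The evidence comes from one substrate in one human cell type, without confirmation of drug activity, so test your fibroblasts directly.

1. Prepare at least two independent lentiviral shRNAs against mouse Adam17, since siRNA may wear off. Include untransduced, empty-vector and non-targeting controls.
2. Start at one infectious unit per cell with magnet-assisted transduction. Wait 48 hours, select in puromycin for 48 hours, and rest the cells for another 48. Adjust the puromycin from about 1.2 µg/ml using a kill curve.
3. Blot for ADAM17 when collection begins and ends, watching for nonspecific neighboring bands.
4. Condition fresh medium for 72 hours, run the ELISA and normalize to cell number. Fractional reduction is 1 − (knockdown ÷ non-targeting control). Use at least three biological replicates and two isolates. Cellular TNFR1 is no substitute, because it need not rise when shedding falls.
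5. Alongside this, overexpress TIMP-1, TIMP-2 and TIMP-3 separately, with empty adenovirus as the reference. A response confined to TIMP-3 fits ADAM17, though TIMP-3 has other targets.
6. Titrate the adenovirus and assay caspase-3. TIMP-3 can cause apoptosis within two or three days, and ADAM17 depletion may make a tolerated dose toxic.

The knockdown carries the verdict. If both hairpins reduce soluble TNFR1, release depends on ADAM17 whatever GM6001 did, although the cleavage could be indirect. Dismiss it as a major contributor only when strong, verified depletion changes nothing and the confidence interval excludes a reduction that matters. A lack of response to active TIMP-3 would reinforce that. Weak depletion or disagreement between hairpins leaves the question open.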